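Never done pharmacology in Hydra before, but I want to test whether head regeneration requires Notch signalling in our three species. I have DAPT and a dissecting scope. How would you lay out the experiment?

I'd decapitate all three species in parallel and compare regeneration in DAPT against each species' own vehicle control.

- Use budless polyps starved for 24 hours, kept at about 18°C.
- Pilot 5, 10 and 20 µM DAPT in Hydra medium, with matched DMSO at 1% or less. The usual dose for H. vulgaris is 20 µM, but tolerance may differ between species.
- Pretreat overnight, let the animals extend, and cut just below the tentacle ring. Keep the level consistent because it affects regeneration speed.
- Use about 20 animals per group, one per well, and repeat on three separate days. Keep plates dark and replace solutions every 12 hours.
- Score blind daily for five to seven days, recording tentacle number, hypostome formation and abnormal heads. Controls usually show tentacles within two to three days.

Include intact animals in DAPT to reveal toxicity, and a group washed out at 48 hours to test recovery. Finish by offering Artemia to check that the heads work.

DAPT precipitates easily, so add the stock while mixing vigorously and check for crystals. If one species seems unaffected, confirm by qPCR that its HyHes homologue falls before calling it Notch independent. Because DAPT blocks cleavage of other gamma-secretase substrates too, support a positive result with SAHM1, which targets the Notch transcription complex, or with Notch knockdown.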